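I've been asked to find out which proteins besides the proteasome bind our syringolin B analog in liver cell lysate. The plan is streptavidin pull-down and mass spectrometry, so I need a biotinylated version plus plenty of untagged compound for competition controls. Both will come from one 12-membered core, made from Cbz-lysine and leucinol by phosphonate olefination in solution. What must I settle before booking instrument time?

The controls need competitor in excess, so everything rests on my supply of core. If I cyclize the plain precursor, I can count on only 20–60%. With 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen, this family closes at about 80–90%, which is worth an extra reaction.

Could I alkylate leucinol instead? That puts Dmb on the amide next to the aldehyde. A phenylalaninol-derived relative with that arrangement just stays as aldehyde. I can't say that leucinol would do the same, but I have no reason to stake a synthesis on it.

Dmb therefore has to go on before the phosphonoacetyl group. I'll use 2,4-dimethoxybenzaldehyde (1.2–1.3 equivalents) and acetic acid (1.1 equivalents) with NaBH₃CN in methanol, at 40 °C overnight, and work out the hydride amount myself. After acylation, coupling, oxidation and closure, I'll strip Dmb and Cbz with 9:1 TFA/thioanisole at 50 °C for 4 hours, then split the amine between tagged and untagged side chains.

I'll start ε-alkylation this week and book the spectrometer when the core is purified.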